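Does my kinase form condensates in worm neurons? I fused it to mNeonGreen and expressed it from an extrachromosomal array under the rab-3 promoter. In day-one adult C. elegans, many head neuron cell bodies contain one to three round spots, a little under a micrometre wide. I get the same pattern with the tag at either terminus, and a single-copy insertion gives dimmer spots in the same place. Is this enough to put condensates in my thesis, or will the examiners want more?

You need more, because all your constructs share a fluorophore that can make this pattern unaided. Although monomeric in vitro, unfused mNeonGreen forms largely immobile foci, roughly 0.8 µm across, in some worm neuronal cell bodies. They are prominent with multicopy expression and weaker at single copy, so they could survive both your checks. The first two steps below matter most.

1. Express mNeonGreen alone, matching the fusion's promoter, expression level, neurons and age. Compare the size and frequency of foci in unsaturated images.

2. Rebuild the fusion with monomeric EYFP, which stays diffuse by itself even when overexpressed. Confirm the A206K substitution, since ordinary EYFP forms some foci. Avoid mCherry, which also aggregates. Compare the fusions at similar expression, ideally at single copy or the endogenous locus, so that tag and dose are not confounded.

3. Photobleach foci and diffuse regions in about ten animals per condition. Start with a 200 ms full-power bleach and 45 seconds of recording, adjusting until the diffuse control clearly bleaches and recovers. Correct for background and imaging losses, then calculate recovery as (final − postbleach)/(prebleach − postbleach). Expect overexpressed mNeonGreen foci to regain only about a third of the lost signal, while diffuse signal recovers readily. Poor recovery suggests solid aggregates, although genuine stable structures can behave similarly.

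4. Consider tag accumulation in lysosomes. Acid quenches EYFP, so spots visible with it are unlikely to be lysosomal, but a lysosomal marker is the more direct test.

Trust the spots if they survive the swap at near-native expression, are absent from the matched tag-only control, and agree with a compartment marker or antibody staining. Until then, call them possible tag aggregates. Diffuse fluorescence, for its part, does not exclude misfolded, nonfluorescent aggregates.

The evidence is thin and concerns unfused tags in young adult head neurons. Your spots may well be real, and these controls are how you find out.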